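Antithrombin binding is used to check whether cells carry 3-O-sulfate, a modification of the sugar chain heparan sulfate. Yet antithrombin recognises only certain arrangements of it. Deleting one enzyme can abolish binding while most of the modification survives, as mass spectrometry reveals. A probe for a subset can move quite differently from the whole.

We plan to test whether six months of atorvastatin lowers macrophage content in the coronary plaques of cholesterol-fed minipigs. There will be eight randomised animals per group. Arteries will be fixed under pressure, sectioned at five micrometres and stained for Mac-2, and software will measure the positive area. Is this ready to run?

Here too, one probe defines a total, and whatever it cannot bind will drop out.

| Role | Sugar chain | Plaque |
|---|---|---|
| Wanted | All 3-O-sulfate | All macrophages |
| Probe | Antithrombin | Anti-Mac-2 |
| Overlooked | Other arrangements | Cells lacking galectin-3 |

In mice, Mac-2 marks a share of macrophages that shrinks with plaque progression and grows with statin treatment. If pigs are similar, fuller detection in treated animals could hide a real reduction.

Amend the plan first. Measure the total with a broader marker, such as a CD68 antibody validated in pigs, alongside Mac-2 and a nuclear stain. Count whole plaques in three to five sections per animal. Report the Mac-2-positive fraction separately, and compare it between groups to learn whether pigs share the bias.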